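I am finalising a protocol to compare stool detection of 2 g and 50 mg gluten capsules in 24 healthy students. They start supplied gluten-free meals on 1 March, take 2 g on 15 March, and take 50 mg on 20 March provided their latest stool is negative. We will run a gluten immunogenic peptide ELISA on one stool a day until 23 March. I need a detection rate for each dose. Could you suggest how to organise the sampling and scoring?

The usual approach treats a negative stool as washout and credits later positives to the next capsule, but peptides from 2 g can return after several negative days, a week or more after dosing. Their concentrations resemble those after 50 mg. Any positive on 21–23 March would fit both capsules, so your schedule cannot isolate the small dose.

The most useful change is to reverse the order. Keep the two-week run-in, confirm negative stools, and give 50 mg on 15 March. Give 2 g on 20 March and collect for at least eight more days. If the large dose must come first, wait longer than a week and also require negative stools. Two weeks is cautious, though untested.

Collect every bowel movement, homogenise it and test two aliquots. Time positives from both doses, allowing 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. If a dose's only positives fit both windows, record "indeterminate, possible carryover" and report its rate with those cases counted each way. Evidence for these windows is limited, and you can check them in students given only the earlier dose.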